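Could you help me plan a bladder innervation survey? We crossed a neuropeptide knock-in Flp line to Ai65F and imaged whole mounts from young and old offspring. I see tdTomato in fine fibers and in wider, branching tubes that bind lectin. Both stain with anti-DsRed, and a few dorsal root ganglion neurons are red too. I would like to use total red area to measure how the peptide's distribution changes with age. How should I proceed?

Hold off on total area, because those tubes are probably background. Ai65F has its own promoter and can make real tdTomato in bladder, tracheal and gut vessels without Flp. Anti-DsRed detects that protein whatever switched it on.

First, image bladders from reporter-only mice at both ages, matching reporter copies, staining and exposure. The evidence for this background is limited and qualitative, so let your controls decide.

Score fibers and vessels separately. Mask out any cell type labeled in both genotypes, and report the exclusion. Claiming expression there would take an independent assay such as in situ hybridization. If control vessels are clean, investigate yours as driver-dependent.

Next, detect the peptide's transcript in the ganglia supplying the bladder, counting red and unlabeled neurons. Divide double-positive cells by all red cells for predictive value, and by all transcript-positive cells for sensitivity. One cross can report well in one ganglion and miss most expressing neurons in another. Until you know the sensitivity, call your measurement labeled fiber area, and do not read dark regions as lacking the peptide.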